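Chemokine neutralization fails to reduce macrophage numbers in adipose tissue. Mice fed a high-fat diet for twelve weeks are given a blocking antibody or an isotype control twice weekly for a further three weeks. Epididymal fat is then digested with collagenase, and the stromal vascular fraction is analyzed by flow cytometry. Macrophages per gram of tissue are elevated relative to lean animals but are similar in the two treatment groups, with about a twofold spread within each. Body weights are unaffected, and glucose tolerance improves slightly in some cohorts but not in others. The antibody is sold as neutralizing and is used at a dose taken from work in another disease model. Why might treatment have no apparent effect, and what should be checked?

Most likely, macrophage numbers no longer depend much on that chemokine. After twelve weeks of diet, local proliferation, retention and other chemokines help sustain the population, so three weeks of reduced recruitment may barely change it. However, the borrowed dose has not been shown to work here, and that should be checked first.

1. Verify blockade at trough, just before the next dose. Test whether treated plasma inhibits chemotaxis to the mouse chemokine, or challenge treated mice locally and count recruited cells. Total chemokine ELISAs can mislead, because antibody-bound chemokine often accumulates. If blockade is incomplete, try a threefold higher dose. Activity that fades after one or two weeks suggests anti-drug antibodies and favors a murinized version.

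2. Measure recruitment directly. Transfer about one million congenically marked monocytes and examine fat and blood 24 to 48 hours later. Reduced entry with unchanged totals indicates slow turnover or local maintenance, which a three hour EdU pulse helps distinguish. In that case, begin treatment with the diet or extend it to six to eight weeks.

3. Consider redundancy if blockade is good but entry is normal. For CCL2, both CCL7 and CCL12 can also engage CCR2, so a receptor antagonist is a useful comparison. Count blood monocytes too, since receptor blockade also reduces their release from marrow.

4. Refine the readout. Gate live CD45 and CD64 positive cells, exclude Siglec-F and Ly6G, and separate CD11c or CD9 positive macrophages from Tim-4 positive residents. Report cells per depot as well as per gram. Lipid-laden macrophages can float away with adipocytes, so also count crown-like structures in an undigested piece.

With this spread, allow roughly 12 to 15 mice per group to detect a 25 to 30% reduction, randomized by weight and balanced across cages and digestion days. The inconsistent glucose improvement is not yet evidence of activity. If entry falls but totals persist with longer treatment, the reasonable conclusion is that this chemokine contributes to recruitment but does not limit the established population.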